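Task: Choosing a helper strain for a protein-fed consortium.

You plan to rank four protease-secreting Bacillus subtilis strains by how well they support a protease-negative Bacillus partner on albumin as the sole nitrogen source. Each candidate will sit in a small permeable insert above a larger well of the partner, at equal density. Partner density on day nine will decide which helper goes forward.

Reverse that layout, or good helpers may all score zero. On albumin, non-producing Bacillus depresses endpoint yield, and a large majority can halt both partners. Whether the halt is temporary remains an open question. Use 1 mL of helper in the well and 250 μL of equally dense partner in the insert, giving 20% non-producers.

Findings vary between labs, and mixtures of other organisms sometimes match or exceed producers alone. Check your candidates at several ratios and at high and low albumin, follow every culture until it levels off, and choose the helper from those curves.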